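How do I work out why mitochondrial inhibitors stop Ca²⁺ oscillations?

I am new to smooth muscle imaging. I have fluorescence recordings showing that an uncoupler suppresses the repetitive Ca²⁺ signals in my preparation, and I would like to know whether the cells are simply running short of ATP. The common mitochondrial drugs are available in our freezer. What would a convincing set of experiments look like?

Best answer:

Most people would first try oligomycin, which stops ATP synthase without depolarizing mitochondria, and blame ATP if it also inhibits. However, oligomycin can increase reactive oxygen species (ROS), which suppress oscillations in their own right. Much of an apparent energy effect may arise that way.

Build the design around antioxidant rescue. You need vehicle, CCCP and oligomycin groups, each duplicated with MitoTEMPO. Reasonable starting doses are 1 µM CCCP, 1 µM oligomycin for 20 minutes and 10 µM MitoTEMPO. Take recordings from every preparation before and after treatment.

Next, isolate the spikes by dividing each cell's F/F₀ signal by a baseline fitted with asymmetric least squares. Note their amplitude and frequency, along with the underlying plateau. If that plateau holds, diminished Ca²⁺ entry is unlikely. Convert the changes to 1 − after/before and test whether MitoTEMPO shrinks them. Your sample size is the number of animals, and unpaired groups call for Welch's test.

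Then verify what the drugs did. Measure overall ROS in addition to superoxide, which can appear unchanged, with pyocyanin to raise the signal and N-acetylcysteine to lower it. TMRE should show depolarization with CCCP alone. Optional IP₃ uncaging probes release directly, and oligomycin may spare a response that added CCCP suppresses.

There are four main outcomes:

- When only oligomycin's inhibition eases, ROS contribute to it, and CCCP probably acts by depolarizing mitochondria.
- When both ease, ROS could explain both.
- When inhibition persists, make sure the antioxidant worked, then measure ATP.
- When oligomycin does nothing, lost synthesis is unlikely to be responsible. Combine the drugs to see whether CCCP drains ATP by reversing the synthase.

The literature is divided and does not exclude a role for ATP. Test the rescue yourself, particularly in warm, pressurized or less glycolytic tissue.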